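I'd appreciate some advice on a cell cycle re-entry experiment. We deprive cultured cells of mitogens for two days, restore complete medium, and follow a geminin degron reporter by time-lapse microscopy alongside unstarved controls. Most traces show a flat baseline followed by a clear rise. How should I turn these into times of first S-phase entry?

Add a condition-specific delay to reporter onset: entry = onset + delay − release time. Onset marks APC/C-Cdh1 inactivation, and after starvation detectable replication can follow about an hour later, so onset alone calls entry early.

To measure the delay, end a movie with a 10–15 minute EdU pulse, fix immediately, and bin cells by time since onset. Find where median EdU rises and stays above G1 background. Expect roughly zero in unstarved controls. Until then, use one hour for starved cells as a stated assumption, since it rests on limited evidence from MCF10A cells.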